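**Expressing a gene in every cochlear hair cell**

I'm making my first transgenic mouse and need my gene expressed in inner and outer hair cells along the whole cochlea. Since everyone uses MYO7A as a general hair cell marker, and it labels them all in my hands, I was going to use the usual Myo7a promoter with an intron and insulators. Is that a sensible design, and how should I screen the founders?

**Accepted answer**

You need a different promoter for that coverage. The marker antibody sees multiple MYO7A isoforms, but the usual promoter belongs to just the canonical one. You should expect bright inner hair cells, faint apical outer hair cells, scattered positives in the middle turn and essentially blank outer rows at the base.

The native canonical isoform has the same gradient, even after the cochlea matures. Introns, insulators, more founders and waiting are therefore unlikely to fix it. The remaining protein seems to come from a start roughly 10 kb downstream, but that region is not a validated promoter.

I would put CAG ahead of a floxed stop cassette, your coding sequence and polyA, then breed to Atoh1-Cre or Gfi1-Cre. For direct expression, consider Pou4f3 or Myo15 elements. These suggestions come from common practice, so test whichever you pick.

Screen offspring at your experimental age, treating inner and outer hair cells in each of the three turns as six separate groups. Keep microscope settings identical, and record each group's positive fraction and transgene-to-MYO6 intensity ratio. Look hardest at the basal outer rows.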